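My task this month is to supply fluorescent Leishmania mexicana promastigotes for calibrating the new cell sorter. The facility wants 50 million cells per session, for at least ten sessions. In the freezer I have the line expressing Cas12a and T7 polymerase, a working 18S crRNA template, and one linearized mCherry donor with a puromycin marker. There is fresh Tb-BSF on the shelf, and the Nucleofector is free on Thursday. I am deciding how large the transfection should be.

A pool's diversity is limited by its independent integrations, whereas its cell number can be increased by growth. If I needed millions of separate founders, Tb-BSF would fall short, and I would load 10⁸ cells per cuvette with the Lonza Basic Parasite Nucleofector kit for its roughly 20-fold higher efficiency. But I have one donor, so all those millions of cells can descend from one correct transfectant. A routine Tb-BSF pulse of 5–10 million cells with Cas12a cutting should give thousands. I will do that on Thursday, select with puromycin, check fluorescence and expand the culture.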